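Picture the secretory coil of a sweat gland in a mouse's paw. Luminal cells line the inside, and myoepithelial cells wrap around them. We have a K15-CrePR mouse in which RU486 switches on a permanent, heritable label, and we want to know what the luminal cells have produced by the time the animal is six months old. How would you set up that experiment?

Label the pup, and then let it grow old. K15 seems to lose selectivity with age, so even two days of adult treatment marks myoepithelial cells, which linger and look like luminal descendants. Give RU486 daily from postnatal day five through nine, then stop. On day twenty-two, stain both layers in some littermates and confirm that coil labeling is essentially all luminal and well above vehicle controls. Keep the others until six months. Labs have had mixed results, so compare early and adult induction yourself, using the same reporter.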